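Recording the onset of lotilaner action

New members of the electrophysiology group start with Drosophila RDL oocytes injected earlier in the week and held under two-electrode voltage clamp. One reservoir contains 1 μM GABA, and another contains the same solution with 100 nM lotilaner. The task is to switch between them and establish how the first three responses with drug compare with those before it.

1. Choose an unexposed oocyte, because pretreatment hides the initial effect.
2. Establish a baseline with five 30-second GABA pulses, one per minute, then switch reservoirs.
3. Score each peak and end current as 100 × test / matching last control. Expect peaks around 130% first and 70% afterward. This antagonist initially potentiates, which slow binding cannot predict and averaging conceals.
4. Check specificity in other cells. Fipronil should inhibit immediately, and the inactive enantiomer should do little.
5. Retest whenever conditions change, because the evidence covers only these.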